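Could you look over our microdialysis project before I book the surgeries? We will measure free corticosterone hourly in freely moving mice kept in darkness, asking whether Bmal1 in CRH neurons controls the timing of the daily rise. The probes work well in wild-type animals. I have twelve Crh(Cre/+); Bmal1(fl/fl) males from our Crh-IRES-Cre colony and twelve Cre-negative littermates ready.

Postpone surgery and change the genotype. With a single Cre allele, paraventricular CRH neurons can retain BMAL1, and even hourly sampling would just record an intact rhythm. Mate your Crh(Cre/+); Bmal1(fl/fl) males to females of that genotype, type both Crh alleles, and implant the Crh(Cre/Cre) offspring alongside their littermates. Cover insertion side effects by also implanting Crh(Cre/Cre); Bmal1(+/+) mice, whose profiles must be normal. Not every group finds the same dosage requirement, so first compare CRH and BMAL1 co-staining in floxed mice with one and two copies.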